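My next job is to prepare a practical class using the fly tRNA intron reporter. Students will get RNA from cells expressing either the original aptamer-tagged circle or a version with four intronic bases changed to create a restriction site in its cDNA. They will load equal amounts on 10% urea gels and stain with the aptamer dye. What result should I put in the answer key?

My first impulse is to write "one circle band, at the same height in both lanes". But that assumes that joined-up strands of different sequence sort purely by nucleotide count. Once a strand's ends are linked, some of its structure may survive denaturation, and a small edit could change how it moves through the pores.

The restriction site is such an edit, and it travels with the circle. If that lane ran slow, my key would leave students concluding that the enzyme had cut elsewhere. A pair of bands would become two splice sites. With every bench seeing the same thing, they would be quite sure of it.

I know that a few replaced bases can slow one of these circles, run after run, with no difference at the junction. Circles giving a single junction sequence can also form doublets. Alternative shapes or base modifications are the likeliest causes, but remain conjecture, and one reporter's behaviour can't tell me whether this particular edit will do it.

The key will say that the predicted lengths are equal, that mobility may differ, and that either circle may give two bands. Full credit goes to describing any shift and calling its cause undetermined. "Consistent with altered cleavage" won't earn it. Before term, I'll reverse transcribe both samples, amplify with divergent primers and sequence several clones of each, so that students can align the junctions to the precursors before saying anything about the cuts.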